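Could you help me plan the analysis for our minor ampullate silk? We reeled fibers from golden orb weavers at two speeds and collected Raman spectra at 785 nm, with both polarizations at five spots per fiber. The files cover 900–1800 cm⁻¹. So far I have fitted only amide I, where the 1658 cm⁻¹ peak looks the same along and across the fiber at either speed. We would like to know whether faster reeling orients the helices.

First extend your fit to the helical bands at 1266, 1241 and 1416 cm⁻¹. Your 1658 cm⁻¹ peak can contain both α- and 3₁-helices, which pull its polarization in opposite directions when aligned. Reeling could therefore orient both without changing it.

Model each spectral pair together across 1150–1750 cm⁻¹, retaining relative intensities and letting only the heights differ. Allow roughly six amide III components, and include the peaks flanking 1416.

Next, obtain P = (I∥ − I⊥)/(I∥ + I⊥) for every peak. Judge uncertainty from your replicates and about 15 refits with perturbed starting values. Make sure that coil at 1640 cm⁻¹ comes out near zero and that 1266 withstands changes in nearby widths.

Then assess each speed. With amide I flat, definite polarization at both 1266 and 1416 points to aligned helices, likely of both kinds. Precise near-zero values in all helical bands are consistent with randomness. A signal confined to 1241 is inconclusive because β-sheets overlap there.

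Finally, compare speeds cautiously, since a larger P could reflect either better alignment or different helix proportions. Solid-state ¹³C NMR would help check whether your silk contains both types.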